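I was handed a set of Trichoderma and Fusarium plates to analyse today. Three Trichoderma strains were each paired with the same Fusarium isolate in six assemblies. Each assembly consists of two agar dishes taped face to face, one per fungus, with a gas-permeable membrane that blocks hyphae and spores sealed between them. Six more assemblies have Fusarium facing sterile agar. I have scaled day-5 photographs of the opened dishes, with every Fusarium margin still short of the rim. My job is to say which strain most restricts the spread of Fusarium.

The membrane is the detail that matters, because it keeps Trichoderma out of the Fusarium colony.

I would distrust photographs if the fungi shared an agar surface and I had to compare colonization. Trichoderma can then slip under a colony or build up more densely over the same area, and equal coverage can conceal unequal amounts. That would call for harvesting the whole Fusarium colony and running absolute qPCR with Trichoderma-specific primers. Here only gases and vapours cross, so there is no invading mycelium to count. I am being asked about spread, which the pictures show directly, and I will measure it as usual.

1. I will code the filenames so that I cannot see the treatments, then set the scale in each image.
2. I will measure two perpendicular diameters through the centre of each Fusarium colony, average them and subtract the plug diameter. That gives me one growth value per assembly.
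3. I will average the six sterile-agar controls to get C.
4. For each treated assembly with growth T, I will calculate percent inhibition as 100 × (C − T)/C.
5. I will plot the growth values and check that their scatter is reasonably similar across groups. If it is, I will use one-way ANOVA and Tukey comparisons. Each group has six replicates, since two diameters from one colony are not independent.
6. I will report mean inhibition for each strain and confidence intervals for the growth differences. If the leading strains cannot be separated, I will say so.

My conclusion will cover restriction of Fusarium spread through a shared air space at day 5. It will make no claim about parasitism or protection of plants. The photographs are all I need, so I can start measuring now.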